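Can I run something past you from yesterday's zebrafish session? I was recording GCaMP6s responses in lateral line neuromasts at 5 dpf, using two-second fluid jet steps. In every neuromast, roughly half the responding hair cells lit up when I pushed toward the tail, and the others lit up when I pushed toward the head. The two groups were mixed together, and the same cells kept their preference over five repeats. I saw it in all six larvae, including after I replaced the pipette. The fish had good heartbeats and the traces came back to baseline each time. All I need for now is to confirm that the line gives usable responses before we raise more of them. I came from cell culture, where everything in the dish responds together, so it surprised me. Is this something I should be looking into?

No, that's just what healthy neuromasts should do. Each contains two intermingled populations of hair cells, in roughly equal numbers, with bundles facing opposite ways. A hair cell is excited when its bundle is pushed toward its kinocilium, so one group responds to tailward flow and the other to headward flow.

Consistent preferences over five repeats, recovery to baseline and the same result in six larvae are good evidence that the line gives usable responses. The direction selectivity also argues against a movement artifact. I'd go ahead and raise them.

When you start collecting data, keep stimulating in both directions and draw ROIs on individual cells, since averaging a whole neuromast dilutes the response with cells tuned the other way. If you meet a neuromast that barely responds, check its orientation before writing it off, because some are aligned dorsoventrally and need the jet along that axis.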